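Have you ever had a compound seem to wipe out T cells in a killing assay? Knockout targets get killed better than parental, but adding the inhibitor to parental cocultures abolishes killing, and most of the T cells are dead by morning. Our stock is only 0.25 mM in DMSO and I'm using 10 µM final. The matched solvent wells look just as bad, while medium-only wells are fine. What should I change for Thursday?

The DMSO is almost certainly killing your T cells. Getting 10 µM from a 0.25 mM stock means 4% DMSO, and your solvent wells show that this is enough to cause the damage. The inhibitor hasn't had a fair test yet.

For Thursday, make a 10 mM stock from powder, if solubility allows, and dilute it 1:1,000 for 0.1% DMSO. A 5 mM stock, giving 0.2%, is usually fine too. Dilute into warm complete medium, check for precipitate, and match DMSO across wells, including the knockout cocultures.

If you're stuck with this stock, 0.25 to 1.25 µM keeps DMSO at 0.1 to 0.5%, which may be enough for a potent compound. A negative result at those doses wouldn't rule out activity at 10 µM, so order powder now if you need it.

Run a short dose series, such as 0.1, 0.3, 1, 3 and 10 µM. Include T cells alone and targets alone with drug and vehicle, since the solvent could have hidden compound toxicity. Vehicle wells should now match medium-only wells.

If the inhibitor itself harms T cells, pretreat the targets for 24 to 48 hours, wash, and plate equal viable numbers before adding T cells. That arm is worth including anyway if time allows, because the knockout phenotype may take time to develop, though a reversible inhibitor's effect can fade after washout.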